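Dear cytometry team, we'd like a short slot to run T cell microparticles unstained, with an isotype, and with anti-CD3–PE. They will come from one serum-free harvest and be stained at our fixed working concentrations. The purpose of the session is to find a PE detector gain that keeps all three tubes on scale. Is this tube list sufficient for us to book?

Thanks for the details. This set of tubes is often used to equate extra brightness with the presence of a target. That can mislead, because a probe may stick to material more than its control does. Anti-CD3 can outshine an isotype on microparticles with no CD3, so a claim of detection would require the same antibody on identically processed particles from CD3-negative cells.

The mistake only matters, though, when you assign the light to an antigen, and you are choosing a gain. Some of your antibody may well bind nonspecifically, but the detector has to accommodate that light just the same. Total brightness is exactly what you need to measure.

Please book with the three tubes listed. We'll set the gain so that the brightest stays below saturation.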